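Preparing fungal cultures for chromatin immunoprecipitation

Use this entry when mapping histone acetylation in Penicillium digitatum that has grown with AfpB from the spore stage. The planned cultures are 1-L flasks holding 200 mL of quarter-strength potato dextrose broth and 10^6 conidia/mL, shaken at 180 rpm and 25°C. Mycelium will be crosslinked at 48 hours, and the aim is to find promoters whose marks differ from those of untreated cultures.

1. Base the dose on flask yield, because a modest fraction of the microplate MIC (reportedly 4 µg/mL) can leave nothing to crosslink. These conditions give no measurable growth at MIC/16 in one strain, and possibly in others.

2. Give that strain 0.03 µg/mL at inoculation. Although this is near MIC/130, expect only about 5% of normal biomass, or 0.05 g fresh weight per flask.

3. Test any other strain first, since its response could differ. Alongside a plate MIC, grow untreated, MIC/4, MIC/32 and MIC/256 flasks from the same spores and protein, and weigh them at 48 hours. Stay near MIC/4 if it suffices. If only lower doses or the control grow well, try replicated twofold steps below the lowest inadequate dose.

4. Interpret altered marks as reflecting both AfpB and stunting, because this design cannot distinguish them. Early responses call for 48-hour mycelium given 1 µg/mL for 1 or 3 hours.

5. Divide the mass your chromatin protocol needs by the treated yield, round up, and inoculate that many flasks per replicate.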